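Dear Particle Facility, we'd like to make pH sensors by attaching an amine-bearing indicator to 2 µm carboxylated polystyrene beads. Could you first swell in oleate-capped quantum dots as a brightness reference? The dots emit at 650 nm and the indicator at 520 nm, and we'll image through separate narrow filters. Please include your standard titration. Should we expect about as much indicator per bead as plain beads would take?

Most people would worry about the two emissions mixing, but your wavelengths and filters keep them well apart. My concern is using an all-inclusive count to predict one kind of site, since anything else that responds swells the answer. Weighing a seaweed extract's calcium precipitate overstates alginate in this way, because other polysaccharides land in the pellet.

Our titration collects every group that protons can get to, and the oleate apparently supplies some that your indicator cannot use. The report could thus persuade you that loading had cost nothing, or even helped.

Expect only about a third of the plain beads' capacity, although that estimate rests on limited evidence. The dots end up at the surface instead of the interior, and probably tie up carboxyls there.

Please allow extra loaded beads for a direct measurement, at 5 mg per replicate. We'll couple the reporter N-APPA to saturation using EDC/sulfo-NHS, wash, and release its chromophore with 4 mM TCEP for 45 minutes. We'll then pellet the beads and read the combined supernatant and washes at 343 nm, with plain beads and a no-EDC control alongside. Plan your indicator coupling from the loaded beads' result.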